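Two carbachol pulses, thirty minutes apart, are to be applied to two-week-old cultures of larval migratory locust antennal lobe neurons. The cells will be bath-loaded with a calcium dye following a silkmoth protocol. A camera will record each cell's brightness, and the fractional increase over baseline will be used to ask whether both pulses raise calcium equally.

The telling detail is the species: cultured locust neurons rapidly trap and expel several AM dyes, at rates not yet established.

Write background-subtracted fluorescence as F = Ng + S, with N cytosolic dye, g its calcium-dependent brightness and S trapped fluorescence. For a brief pulse from resting brightness g₀, ΔF/F = NΔg/(Ng₀ + S). As N dwindles relative to S, responses vanish despite unchanged calcium signals.

Therefore preserve N by starting with Cal-520 AM (8 µM, 90 minutes, 30 °C). Then force a large Δg with the ionophore calcimycin (5 µM), early and late in separate dishes. Compare pulses only if both tests give strong, similar signals.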